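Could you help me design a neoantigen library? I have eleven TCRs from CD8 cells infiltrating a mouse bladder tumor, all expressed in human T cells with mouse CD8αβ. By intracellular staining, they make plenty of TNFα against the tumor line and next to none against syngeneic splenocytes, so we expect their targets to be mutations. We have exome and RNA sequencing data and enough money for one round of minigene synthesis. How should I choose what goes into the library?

Ordering only mutations now could leave you hunting neoantigens for TCRs that recognize normal peptides. Splenocyte recognition can yield negligible TNFα but unmistakable CD107a, so check that first.

Repeat with fresh and cultured splenocytes, including anti-CD107a from time zero. Add monensin plus brefeldin A an hour later, and read both markers at hour five. Either marker reproducibly three control standard deviations above your higher background, medium or irrelevant TCR, indicates self-reactivity. Search unmutated proteins for those receptors' targets. For double negatives with sound controls, prioritize expressed mutations, while allowing for shared tumor antigens.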